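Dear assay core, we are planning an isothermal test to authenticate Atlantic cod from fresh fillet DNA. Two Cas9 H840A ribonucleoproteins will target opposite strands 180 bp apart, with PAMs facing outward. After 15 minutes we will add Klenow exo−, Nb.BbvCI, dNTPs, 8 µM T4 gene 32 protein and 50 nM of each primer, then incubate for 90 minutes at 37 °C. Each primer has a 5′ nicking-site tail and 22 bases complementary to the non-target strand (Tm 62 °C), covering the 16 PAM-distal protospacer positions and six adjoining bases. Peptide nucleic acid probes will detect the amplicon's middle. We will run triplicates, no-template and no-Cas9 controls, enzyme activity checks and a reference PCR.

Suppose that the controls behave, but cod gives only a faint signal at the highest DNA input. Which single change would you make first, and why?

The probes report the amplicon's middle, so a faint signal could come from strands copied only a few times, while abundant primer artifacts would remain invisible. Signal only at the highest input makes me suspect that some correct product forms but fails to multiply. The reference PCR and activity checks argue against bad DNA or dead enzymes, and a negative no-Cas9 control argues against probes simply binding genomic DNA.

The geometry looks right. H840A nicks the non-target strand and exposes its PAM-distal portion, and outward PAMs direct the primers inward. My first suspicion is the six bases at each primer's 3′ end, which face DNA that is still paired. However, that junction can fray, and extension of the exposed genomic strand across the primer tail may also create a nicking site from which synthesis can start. So copying can probably begin, and the next question is where it ends. For the product to multiply, a strand started at one site must run far enough to include the other primer's binding sequence. Sixteen of those 22 bases lie within the opposite protospacer, where Cas9 is likely still sitting, since it can remain bound for hours after cutting.

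If the polymerase stops there, the released strand carries at most six bases complementary to the second primer. The Tm of 62 °C then describes a duplex that cannot form, and the one that can is too short to survive at 37 °C, even with less gene 32 protein. You would get linear accumulation of strands that the probes recognize, which fits both the weak signal and the clean controls.

I would first redesign both primers to reach about 20 to 25 bases into the region between the Cas9 sites, keeping their tails and flap segments. Each overhang should anneal firmly without help from the rest. If this explanation is right, cod should become detectable at much lower inputs.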